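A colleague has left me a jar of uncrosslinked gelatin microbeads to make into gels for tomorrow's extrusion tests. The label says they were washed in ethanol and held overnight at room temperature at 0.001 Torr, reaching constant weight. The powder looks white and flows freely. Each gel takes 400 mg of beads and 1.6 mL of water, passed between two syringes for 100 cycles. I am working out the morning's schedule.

I must give these beads 60 minutes in water before mixing. High vacuum slows their wetting even at room temperature, and only hydrated surfaces stick under shear. Pumping at once would probably waste many strokes and leave a soft gel, whereas soaking lets them stiffen normally.

For a future batch that must be mixed immediately, I will air-dry a thin layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, skip the pump entirely, and check that a 20 µL droplet sinks in within about a second.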